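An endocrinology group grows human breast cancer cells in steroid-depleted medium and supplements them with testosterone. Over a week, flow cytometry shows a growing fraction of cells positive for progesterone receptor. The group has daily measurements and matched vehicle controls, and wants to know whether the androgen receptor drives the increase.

The cytometer records the response to everything in the well. Cells expressing aromatase convert testosterone to estradiol, so the well may contain two signals.

With a roughly constant production rate v and a first-order removal constant k, estradiol concentration follows E(t) = (v/k)(1 − exp(−kt)). It begins at zero and builds, so supplying estradiol directly should act sooner.

As a simple approximation, write the response above vehicle as R = D + f(E), where D is the effect of testosterone that does not require aromatase. Raising the testosterone dose can increase both terms, so a dose curve cannot separate them.

Inhibiting aromatase drives v toward zero, leaving R ≈ D. Supplying estradiol under that inhibition restores f(E), provided the cells can still respond.

The design follows. Test vehicle, testosterone and estradiol at matched, physiologically relevant concentrations, each with and without letrozole. Read early and late, and confirm by mass spectrometry that estradiol production falls. If testosterone loses its effect while estradiol keeps it, investigate estrogen receptors. If testosterone remains effective, consider direct action or another product.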